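A control with effects of its own distorts every number calculated from it.

PIR3.5, the supposedly inactive partner of the kinase inhibitor IPA-3, kills more cells than the inhibitor in certain leukaemia cultures, for reasons unknown. Counting those deaths as background overstates how much of the inhibitor's killing is nonspecific.

Likewise, a "harmless" fluorescent protein can kill cells with poor protein quality control, probably through the strain of producing it. Dividing survival with a toxic protein by survival with this control makes vulnerable cells appear robust. Both references produce the very outcome under investigation.

**Exercise**

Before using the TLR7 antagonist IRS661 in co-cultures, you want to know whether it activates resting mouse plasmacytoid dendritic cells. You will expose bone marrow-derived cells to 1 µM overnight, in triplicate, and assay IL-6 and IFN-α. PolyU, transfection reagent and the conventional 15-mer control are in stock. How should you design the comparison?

**Solution**

Calling something silent requires a silent reference, since two active substances can look alike. The 15-mer would stand where PIR3.5 and the fluorescent protein stood, with secretion replacing death. On limited evidence, it can itself elicit strong IL-6 and moderate IFN-α at 1 µM. Subtracting that could erase any activation by IRS661.

Replace the 15-mer with a 1 µM scramble of IRS661, matched in length, composition and backbone, and lacking the inhibitory motif, CpGs and guanine runs. Compare both oligos with vehicle in medium alone, with transfection reagent and with complexed polyU. Read both cytokines everywhere, because the 15-mer can boost polyU-driven IL-6 while appearing inert on polyU-driven IFN-α. Accept the scramble only if it neither raises nor lowers either cytokine, and judge activation against agonist-free vehicle wells.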